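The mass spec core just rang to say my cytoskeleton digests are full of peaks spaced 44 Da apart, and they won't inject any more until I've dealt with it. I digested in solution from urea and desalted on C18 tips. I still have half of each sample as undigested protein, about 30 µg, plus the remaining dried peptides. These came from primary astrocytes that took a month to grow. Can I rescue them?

Yes, very probably. A 44 Da ladder means polyethylene glycol chains, most likely Triton or NP-40 from your cytoskeleton extraction. C18 concentrates these along with peptides, so repeating that desalting won't help.

I'd clean the undigested protein by SP3, first on a dummy sample in the same buffer, then on 10 to 15 µg of each real one:

- Reduce and alkylate, then add carboxylate magnetic beads at 10 µg per µg of protein.
- Add ethanol to 50 to 60% and mix for five to ten minutes.
- Wash three or four times with 80% ethanol, moving to a fresh tube for the last wash, since detergent clings to plastic.
- Digest overnight at 37°C in fresh 50 mM ammonium bicarbonate with trypsin at 1:50, then collect and acidify the peptides.

S-Trap micro columns are equally good if your core prefers them. I'd avoid precipitation because such small pellets are easily lost.

Keep the dried peptides as your fallback. Strong cation exchange tips can rescue them, because acidified peptides bind while nonionic detergent and PEG wash through. Load in low salt below pH 3, wash thoroughly with acidified aqueous acetonitrile, elute with 5% ammonium hydroxide in 50 to 80% acetonitrile and dry. Expect some loss, and use the same route for every sample you intend to compare.

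Before starting, ask the core whether the masses match Triton or plain PEG. Plain PEG points towards plastics, reagents or detergent-washed glassware, which could contaminate the samples again. Either way, use fresh LC-MS grade solvents and clean, unautoclaved low-binding tubes, and carry a buffer blank through. Have the core check the blank and dummy, then one astrocyte sample, before submitting the rest.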